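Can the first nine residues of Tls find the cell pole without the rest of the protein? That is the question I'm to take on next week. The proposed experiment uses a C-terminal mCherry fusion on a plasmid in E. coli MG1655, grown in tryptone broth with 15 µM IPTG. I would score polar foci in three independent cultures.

This peptide's foci depend on its tag. Under these conditions it localizes with mCherry but scarcely at all with monomeric superfolder GFP. Glycine and point-mutant controls miss that, because they only show that the peptide is required. I'll therefore judge sufficiency with monomeric superfolder GFP, carrying arginine 206, and run the dimerizing R206A and N149Y versions next to it with an unchanged linker, plasmid and induction. Either one restores the foci. With both dimers localizing and the monomer diffuse at similar intact protein levels, my wording will be "sufficient when dimerized."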